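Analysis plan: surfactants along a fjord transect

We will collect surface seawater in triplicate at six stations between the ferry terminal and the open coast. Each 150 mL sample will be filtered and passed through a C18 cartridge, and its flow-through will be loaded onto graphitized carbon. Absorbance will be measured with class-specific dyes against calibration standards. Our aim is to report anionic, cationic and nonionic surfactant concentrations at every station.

The two eluates will remain apart throughout analysis. Pooling would reverse the cartridges' partial separation of anionics from cationics, allowing anionics to mask cationics and exposing more of the nonionics to cationic interference, which raises their readings.

Each eluate will be dried, reconstituted in 4 mL of water and assayed for all three classes, since some of each may occur in either. Extract concentrations will be blank-corrected absorbance divided by calibration slope, multiplied by any extra dilution. Summation will come last, with each class reported as (C_C18 + C_carbon) × 4 mL/150 mL.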